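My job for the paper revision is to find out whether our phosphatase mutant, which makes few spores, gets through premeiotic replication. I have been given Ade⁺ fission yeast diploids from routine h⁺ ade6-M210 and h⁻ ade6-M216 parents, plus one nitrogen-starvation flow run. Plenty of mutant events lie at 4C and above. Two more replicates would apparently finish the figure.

Replicates would only repeat an ambiguity. With these parents, high-DNA events could be mated cells, while diploids expressing a lone mating type could pass for arrested ones.

What I need is P and M locked in together. I will introduce our deletion into mat1-P H1Δ17 and mat1-M H1Δ17 haploids, neither of which can switch. With hphMX linked to P and natMX to M, plating the cross on both antibiotics demands both loci. Switching is not firmly established as the cause, so I will still inspect starved cultures for conjugation.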